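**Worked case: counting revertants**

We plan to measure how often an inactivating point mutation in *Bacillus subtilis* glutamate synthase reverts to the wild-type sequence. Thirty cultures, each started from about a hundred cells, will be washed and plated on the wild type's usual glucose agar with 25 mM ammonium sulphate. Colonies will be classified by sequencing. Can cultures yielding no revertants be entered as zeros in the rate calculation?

The familiar worry is a revertant already present in the inoculum, but a hundred cells are very unlikely to include one.

More interesting is that one conventional input level decides what counts as absent. This misleads when the thing sought needs a stronger input than the reference did, as when filaments chosen for a rat's paw are too gentle to make it withdraw its chin while feeding. On this very agar, suppressors that bypass glutamate synthase are missed, probably through inefficiency, although they appear readily at 134 mM ammonium sulphate.

That error requires a weaker pathway, however, and the event being counted restores the wild-type sequence. A true revertant has the very enzyme that the medium suits. Keep the standard agar, enter cultures without confirmed revertants as zeros, and carry out the usual fluctuation analysis.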